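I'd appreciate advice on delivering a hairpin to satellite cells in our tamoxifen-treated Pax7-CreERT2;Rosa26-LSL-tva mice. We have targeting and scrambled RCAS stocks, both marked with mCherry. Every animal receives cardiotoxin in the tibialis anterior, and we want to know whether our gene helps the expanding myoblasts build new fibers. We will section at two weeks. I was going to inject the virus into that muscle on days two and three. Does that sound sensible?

Inject directly into the regenerating muscle, just as you intended. RCAS favors dividing cells, and myoblasts proliferate vigorously then. Local damage is a problem when the question concerns maintaining quiescence, because injury itself activates satellite cells. That calls for repeated tail-vein dosing of uninjured mice, with a labeling pilot since results differ among labs. Your question concerns repair after cardiotoxin, so there is no resting state to protect. Confirm transduction and knockdown, then compare the number and size of labeled, centrally nucleated fibers between groups, mouse by mouse.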